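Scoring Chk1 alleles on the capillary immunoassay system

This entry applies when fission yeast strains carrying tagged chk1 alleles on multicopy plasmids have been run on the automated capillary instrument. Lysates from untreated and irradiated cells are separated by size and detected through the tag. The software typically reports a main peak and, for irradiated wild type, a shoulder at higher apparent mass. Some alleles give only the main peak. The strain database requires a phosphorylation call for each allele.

1. Accept a clear damage-induced shoulder as positive, and hold every single-peak allele as unresolved. The shoulder is a mobility shift, just as on a gel. High copy number lowers the shifted fraction, and a mutation can bury it in the main peak's tail while wild type remains detectable.

2. Regrow unresolved strains with wild type, S345A and empty vector, which test response and specificity. Keep untreated portions to establish induction. Give the rest 100 J/m² UV on filters, then enough time in medium for a strong wild-type response.

3. Break cells with beads in cold 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT containing orthovanadate and protease inhibitors, then spin gently. Cold and inhibitors preserve the phosphoprotein.

4. Immunoprecipitate from 10 mg of protein in 500 µL, because this gathers far more Chk1 than direct loading allows. Rotate at 4°C for one hour with mouse anti-tag antibody and one more with 50 µL of protein A beads. Set the antibody amount by checking depletion.

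5. Give three lysis-buffer washes to reduce background. Elute by boiling for five minutes in 120 µL of 2× Laemmli buffer.

6. Blot two 55 µL aliquots from 8% gels. Antibody against fission yeast phospho-S345 detects the modification without needing a shift, and rabbit anti-tag on the second blot measures recovery. Keep both enrichment and phospho-detection, since their separate contributions are unknown.

7. Record any reproducible induced phospho-band as positive. Record "no detectable S345 phosphorylation" only if it is absent despite comparable recovery, a wild-type response and blank negative controls, because lost protein also gives empty lanes. Other sites remain untested.

8. Compare calls with UV survival. Evidence for this procedure is limited and its miss rate is unknown, so a resistant allele scoring negative warrants a sensitivity check with diluted wild-type eluate.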